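A bulk figure exaggerates one component whenever others are counted with it.

Chemists estimate polymer on carbon nanotubes from the weight lost on heating in oxygen. Polyamine-coated tubes probably burn along with their coating, which inflates the estimate. Nitrogen analysis follows the polymer more specifically, and gives a lower figure.

Exercise physiologists score rehydration as drink minus urine. That remainder includes water lost in stool, so a poorly absorbed, concentrated milk drink looks better than it is. In both fields, the total has to be divided among its sources.

**Exercise**

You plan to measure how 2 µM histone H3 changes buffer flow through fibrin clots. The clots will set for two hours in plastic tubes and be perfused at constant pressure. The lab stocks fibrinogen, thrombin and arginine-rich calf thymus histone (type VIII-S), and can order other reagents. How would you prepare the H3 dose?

**Solution**

Since H3 is 15.3 kDa, you need 30.6 mg/L. But the stocked powder's weight includes other histones, just as the rehydration score includes stool water. If it were 10% H3, you would deliver only 0.2 µM, and blame H3 for whatever the rest did.

The actual proportions require measurement. Limited LC-MS/MS evidence puts H4 and H2 variants in the majority and H3 well behind, so VIII-S cannot substitute for H3. Order recombinant H3 and use 30.6 mg/L. Label any VIII-S comparison "mixed core histones", giving mg/L and lot number, and verify that lot by LC-MS/MS plus quantitative immunoblotting.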